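DNA fingerprinting with two enzymes is meant to identify bacterial strains that persist in food factories. Certain Listeria innocua clones yield no pattern with one enzyme, possibly owing to methylation. Requiring both patterns removes those residents from the survey.

FTMap finds drug pockets by counting clusters of simulated probes. Its cutoff from soluble proteins excludes many real pockets in membrane receptors, probably because the probes are spread among competing sites. Both standards misfire outside the group that defined them.

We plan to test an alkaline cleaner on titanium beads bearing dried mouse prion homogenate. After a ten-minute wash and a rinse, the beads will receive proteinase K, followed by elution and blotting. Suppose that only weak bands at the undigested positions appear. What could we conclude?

A criterion carried into new territory can exclude a whole category of true positives. The downshift expected from liquid homogenate is our second fingerprint or cluster cutoff, and enforcing it might wrongly clear the cleaner.

On steel, resistant prion protein can survive digestion weakened but unshifted, perhaps through surface shielding. Titanium may behave alike, but these bands alone cannot distinguish resistance from underdigestion.

Process uninfected titanium beads identically, confirming strong signal without enzyme. Digest both sets at 25 µg/mL for 30 minutes at 37°C, and check that free infected homogenate shifts. Titrate if uninfected beads retain signal. If they clear and infected beads stay positive, record residual contamination without requiring a shift.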